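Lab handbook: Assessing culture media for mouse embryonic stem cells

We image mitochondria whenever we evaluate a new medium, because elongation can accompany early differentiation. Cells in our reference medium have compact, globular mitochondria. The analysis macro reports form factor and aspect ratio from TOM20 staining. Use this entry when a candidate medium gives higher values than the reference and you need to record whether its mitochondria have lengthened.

The usual practice is to log higher values as elongation, but globular mitochondria also score higher when they bud or constrict to divide.

1. Check the reference form factor, perimeter²/(4π × area). Near 1, nearly any deformation increases it.
2. View the highest scorers unprocessed, because dumbbells and clumps inflate both indices.
3. Send parallel cultures, fixed at the same time, for transmission electron microscopy. This is the deciding step because it measures size independently.
4. Record the longest span of 100–150 profiles per medium across several cultures. Compare distributions alongside culture means, because sections cut organelles at arbitrary angles.
5. Log elongation only when longer profiles accompany continuous tubules. Log smaller profiles as "consistent with fragmentation," since shrinking organelles can still become less round.
6. If profiles shrink, check membrane potential, autophagic flux and mitochondrial mass, because mitophagy may be involved.
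7. Without size data, enter only "less circular." The geometry applies to stem cells, but biological evidence for the reversal is limited and comes from macrophages.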